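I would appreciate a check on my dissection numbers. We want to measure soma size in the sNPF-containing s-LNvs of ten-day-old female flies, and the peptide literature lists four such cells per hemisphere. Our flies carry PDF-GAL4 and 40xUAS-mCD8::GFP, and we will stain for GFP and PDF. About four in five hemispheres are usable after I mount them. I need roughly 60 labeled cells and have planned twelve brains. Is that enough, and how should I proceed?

Taking the expected count from a peptide map is the standard shortcut, and it fails when the driver reproduces only part of the peptide's distribution. That happens with sNPF-GAL4, where limited evidence from one line suggests expecting about zero labeled s-LNvs or LNds per hemisphere in females and under 0.5 of each in males, even with your reporter antibody-stained. Your flies, however, carry PDF-GAL4. It reliably labels the four PDF-positive s-LNvs, which are the same four that contain sNPF. Four per hemisphere is the right planning number, and twelve brains should be enough.

1. Calculate the requirement as k/(2rf), with k the cells wanted, r the labeled cells per hemisphere and f the usable fraction. For you, that is 60/(2 × 4 × 0.8), which rounds up to ten brains. Twelve should supply about 77 cells, leaving a reasonable margin.
2. Keep the females under the same light cycle and temperature, and dissect them at a consistent time of day.
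3. Stain for GFP and PDF as planned. Keep fixation and mounting uniform, and use spacers so that the coverslip does not flatten the cells.
4. Collect stacks through the whole ventrolateral cluster. The driver also labels the large LNvs, so distinguish the two groups by position and projections as well as size. The small cells send their axons toward the dorsal brain.
5. Outline each soma from its membrane GFP, following one rule throughout, such as using the optical section with the largest area. Step through individual sections to separate touching cells.
6. Report the numbers of animals, hemispheres and measured cells. Cells from one fly are not independent, so average within each animal or account for animal in the analysis.

You do not need extra crosses or a separate labeling pilot. Go ahead with the twelve brains.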